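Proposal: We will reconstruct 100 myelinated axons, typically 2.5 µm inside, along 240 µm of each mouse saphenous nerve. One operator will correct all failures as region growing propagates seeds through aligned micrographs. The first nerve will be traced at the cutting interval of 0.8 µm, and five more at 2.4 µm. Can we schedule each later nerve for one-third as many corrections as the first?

Review: Differences between operators would ordinarily complicate this forecast, but one person is doing all the tracing.

The schedule assumes that a step stays equally reliable when it is made longer. Where each step inherits its starting point from the last, longer ones tend to miss more often, and the extra misses can outweigh the steps saved.

That happens with axons under about 4 µm, probably because minor shifts move their interiors off the incoming seed. Tripling the spacing raises total corrections by roughly 45%, so the later nerves could need over four times their allowance.

Please trace every section in all six nerves. Budget axons × images × stop rate: at a provisional 0.05 stops per axon per image, 100 axons and 300 images give 1,500 corrections per nerve, against about 2,200 with skipping. These planning figures have a slender basis and do not measure hours, so take both the stop rate and the time per correction from your first nerve, and schedule the others at that same 0.8 µm spacing.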